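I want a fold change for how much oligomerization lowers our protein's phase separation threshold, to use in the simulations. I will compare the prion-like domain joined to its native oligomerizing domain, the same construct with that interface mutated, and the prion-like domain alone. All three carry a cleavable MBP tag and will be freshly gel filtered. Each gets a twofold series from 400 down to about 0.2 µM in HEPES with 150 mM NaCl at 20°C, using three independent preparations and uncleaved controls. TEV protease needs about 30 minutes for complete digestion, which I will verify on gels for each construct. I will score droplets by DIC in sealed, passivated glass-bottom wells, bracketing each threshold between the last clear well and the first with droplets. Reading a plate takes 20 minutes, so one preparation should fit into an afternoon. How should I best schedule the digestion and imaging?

My simulations need the concentration at which the phases coexist at equilibrium, whereas a well tells me whether droplets have become visible by the time I look. Cleavage is only the first step towards that. Droplets must then nucleate, grow and reach the glass, and a gel showing complete digestion says nothing about those steps.

How long might they take? Far above the threshold, droplets can appear in seconds, but the wells that define my bracket are the least supersaturated, and nucleation there may take hours. A droplet one micrometre across, perhaps 15% denser than buffer, settles at only about 0.3 mm an hour through a few millimetres of liquid. Near a low micromolar threshold there is also very little protein to feed growth. A well that is clear after 30 minutes could easily contain droplets that evening.

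This delay need not cancel in the ratio. Oligomers may nucleate promptly while the mutant and the isolated domain lag, which would exaggerate the fold change. Alternatively, their sparse droplets at low concentration could be missed, which would shrink it. Each misread well shifts the answer twofold, and three preparations on the same schedule would reproduce the error. The 20-minute read adds a further bias if wells are still changing, but becomes negligible after several hours.

Waiting costs little in sealed, passivated wells, where evaporation and adsorption should be small. Fresh gel filtration and uncleaved controls address material that was already aggregated. Prion-like domains can still form solids with age, however, so only round, fusing droplets should count.

I cannot predict the waiting time, so I would let the first preparation establish it. I would start all digestions together in the wells, verify cleavage at 400 µM where TEV has most to do, and image at about 1, 4, 8 and 24 hours at 20°C, continuing if any boundary is still moving. The other preparations would be read once all three boundaries have held steady, and I would book the microscope for the next day too.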